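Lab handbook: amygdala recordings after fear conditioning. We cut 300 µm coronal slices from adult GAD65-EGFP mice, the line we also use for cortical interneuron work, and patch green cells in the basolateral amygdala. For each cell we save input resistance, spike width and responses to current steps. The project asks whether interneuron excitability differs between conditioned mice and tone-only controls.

1. First stain amygdala sections from several mice for CaMKII and interneuron markers. Despite the line's cortical selectivity, roughly a third of green cells here appear to be principal neurons. That estimate rests on limited evidence, so measure your own.
2. Patch about 1.5 times the number of interneurons needed, to cover the loss.
3. Fill every cell, because firing cannot settle identity. Dense spines and CaMKII indicate principal neurons. Sparse spines and VGAT-positive boutons indicate interneurons.
4. Report principal and unresolved cells separately, because pooling distorts interneuron averages.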